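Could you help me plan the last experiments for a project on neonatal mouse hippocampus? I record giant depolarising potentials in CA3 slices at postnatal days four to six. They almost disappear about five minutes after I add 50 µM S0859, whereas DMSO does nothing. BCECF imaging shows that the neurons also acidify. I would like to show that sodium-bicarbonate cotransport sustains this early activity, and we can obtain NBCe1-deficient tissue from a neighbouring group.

First find out whether your slices still respond to GABA. At 50 µM, S0859 can eliminate postsynaptic GABA-A responses within minutes without inhibiting glutamatergic currents. Depolarising GABA helps drive your events, so receptor block alone could suppress them. DMSO cannot exclude this, and neither can the acidification, since both actions may occur together. The evidence is limited and comes from mature cultures, so you need to test your own preparation.

1. Use slices of the same age, with the same concentration and exposure. Apply 30 µM isoguvacine focally before, during and after S0859. Include tetrodotoxin, and rely on these evoked responses, because spontaneous currents dwindle whenever a network goes quiet.

2. Make those recordings in whole-cell mode with defined chloride and strong pH buffering. Step through several voltages and fit I = g(V − E_GABA). A changed anion gradient mainly moves the reversal potential, while receptor inhibition flattens the slope. Calculate the fraction blocked as 1 − g_drug/g_baseline and compare it with rundown in DMSO.

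3. If conductance drops, find a gabazine concentration that lowers it equally, then apply that to active slices without tetrodotoxin. If the events fade similarly, receptor inhibition could account for your observation.

4. Request the NBCe1-deficient tissue now, since it offers your best independent test. Compare event frequency and recovery from an acid load with littermate controls, and confirm that GABA-A conductance is preserved. Measure resting pH, chloride and E_GABA too, as deletion need not alter them. Then add S0859. Any suppression that persists does not require NBCe1, although other isoforms could contribute.

For now, write that S0859 suppressed the events and that receptor and transporter inhibition have not been distinguished. Cotransport may well matter, but say so only once a manipulation that leaves GABA-A conductance intact reproduces the suppression.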